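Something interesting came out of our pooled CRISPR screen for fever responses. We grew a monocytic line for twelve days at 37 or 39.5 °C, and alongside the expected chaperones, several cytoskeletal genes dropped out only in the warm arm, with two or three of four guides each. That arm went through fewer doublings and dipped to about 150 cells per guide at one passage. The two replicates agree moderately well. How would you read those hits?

I'd treat them as plausible but provisional. The chaperones show that the heat selection worked, and heat could well expose weaknesses in division or cytoskeletal folding. A gene can be dispensable at 37 °C yet needed for division two degrees higher, so a flat 37 °C arm doesn't count against a hit. Fewer doublings should weaken the dropout of ordinary fitness genes, which favours your hits. The dip to 150 cells per guide adds noise, but random loss should not concentrate in one pathway.

I'd work through them in this order:

1. Check whether the same guides fall in both replicates and had healthy starting counts. Different guides vanishing in each suggests the bottleneck.
2. Compare each arm with day zero or the plasmid pool, scaling effects to core essentials. Mild depletion at 37 °C would suggest that heat worsens an existing defect, and none that heat creates the need for the gene. Use control guides to judge the warm arm's noise, and favour hits sharing a complex.
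3. Consider how you passaged. If warmth makes these monocytes stick, collecting only suspended cells could deplete adhesion mutants that are perfectly healthy.
4. Test about five genes with two guides each in fluorescent competition assays at both temperatures, including a safe-harbour guide and a chaperone hit. Collect attached and floating cells, and calculate loss per doubling.

For those that hold up, check DNA content and viability to separate failed division from death. If the results are mixed, rescreen a small library at 1,000 cells per guide.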